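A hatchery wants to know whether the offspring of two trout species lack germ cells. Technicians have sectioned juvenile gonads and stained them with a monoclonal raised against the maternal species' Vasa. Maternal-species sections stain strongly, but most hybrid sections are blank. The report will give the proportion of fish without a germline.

Signal requires a germ cell, an expressed allele and an antibody that recognizes its product. A blank hybrid section could therefore contain cells making only unrecognized paternal Vasa. This can happen in Drosophila melanogaster–simulans germaria with the melanogaster-specific DSHB monoclonal, though whether trout behave similarly needs testing. Validate an antibody on juvenile gonads of both parental species, then co-stain hybrids. The fraction of its positive gonads that the original antibody leaves blank estimates the miss rate. Score with the validated antibody, and confirm absence by histology.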